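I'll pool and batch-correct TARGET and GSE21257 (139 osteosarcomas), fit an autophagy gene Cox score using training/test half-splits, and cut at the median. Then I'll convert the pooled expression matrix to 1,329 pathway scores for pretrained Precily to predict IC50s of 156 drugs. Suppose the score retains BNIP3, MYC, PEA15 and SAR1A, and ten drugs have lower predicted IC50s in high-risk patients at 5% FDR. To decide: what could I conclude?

Because the risk groups and drug predictions come from one expression matrix, it is worth asking whether the association is circular. That would require the drug predictions to influence how you built the score, or your survival data to influence the drug model. Neither happens, since the Cox score is fitted to survival and Precily is already trained. Nothing forces a difference in either direction. The shared input does mean that the predictions describe the groups' expression differences and cannot independently validate the score.

The next question is which differences they describe. MYC tracks growth and BNIP3 tracks hypoxia, so your score need not measure autophagy specifically, and fast-growing cell lines look sensitive to many drugs. If a general growth effect dominated, I would expect much of the panel to shift together. Ten hits among 156 does not suggest that by itself, although the direction of the other 146 and adjustment for proliferation would tell you more. Even then, this would alter the explanation for the predictions without erasing them.

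Finally, you are pooling RNA sequencing with microarrays. Residual platform effects could produce hits if the risk groups were also substantially unbalanced by cohort. Batch correction makes a large imbalance unlikely, and seeing the same direction within each cohort would settle it.

You could conclude that tumours classed as high risk by this four-gene score have pathway profiles that Precily associates with greater sensitivity to ten drugs, making those reasonable candidates for laboratory testing. The score's prognostic value rests separately on its performance in the held-out half. You would not have shown patient benefit, achievable drug concentrations or a causal role for autophagy. Prioritise the ten by effect size and clinical exposure, then measure responses in osteosarcoma models with high and low scores.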